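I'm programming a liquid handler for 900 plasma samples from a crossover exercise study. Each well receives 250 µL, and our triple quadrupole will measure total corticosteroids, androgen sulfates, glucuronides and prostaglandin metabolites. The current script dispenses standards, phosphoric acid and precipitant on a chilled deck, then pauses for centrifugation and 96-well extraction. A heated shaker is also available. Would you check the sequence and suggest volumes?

The change that matters most is swapping the acid dispense for proteinase K on your heated shaker. Precipitating protein drags bound analytes down, and phosphoric acid may deepen that loss. Proteolysis appears to free them, and these classes generally tolerate brief warming.

Program each well as follows.

1. Mix in standards for 5 minutes at 4 °C.
2. Dispense 5 µL of proteinase K (20 mg/mL) and 5 µL of CaCl2 (0.25 M). Shake vigorously for 15 minutes at 37 °C.
3. Dispense 125 µL of ZnSO4 (0.1 M) and 250 µL of cold methanol. Shake, then centrifuge at 3,200 × g, each for 10 minutes at 4 °C.
4. Transfer 375 µL into 225 µL of water, reaching about 25% methanol.
5. Load a conditioned 10 mg HLB plate. Wash with water, then 5% acetonitrile, and elute with acetonitrile, using 500 µL each.

Independent confirmation is limited, so devote one plate to digested wells, undigested wells and enzyme blanks. Compare raw spiked and endogenous areas, since normalizing to standards masks losses.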